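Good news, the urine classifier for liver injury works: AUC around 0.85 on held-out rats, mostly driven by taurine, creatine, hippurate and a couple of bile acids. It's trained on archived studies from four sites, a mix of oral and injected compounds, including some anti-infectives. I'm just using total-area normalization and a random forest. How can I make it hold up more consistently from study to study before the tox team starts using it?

Start by validating on whole held-out studies, compounds and sites. If you split by rat, the forest can score well by recognizing the study or drug, so 0.85 may be optimistic. Then I would work through the following.

1. Check whether it is partly detecting antibiotic exposure. Hippurate and secondary bile acids depend on gut bacteria, and repeated injections can lower them too, even with a mainly renally cleared drug like vancomycin, so include every route in this check. Look for high scores in antibacterial-treated rats with normal livers, then refit without those studies and, separately, without those features. If performance holds without the features, drop them. If it collapses, add noninjured antibiotic-treated rats to training. Test host-derived bile acids the same way before favoring them, since antibiotics can raise taurine-conjugated primary bile acids in plasma, and urine may follow.

2. Replace total-area normalization with probabilistic quotient normalization against control urine, after removing drug metabolite signals. One large drug or glucose peak otherwise pushes everything else down. Amount excreted per hour is a good alternative if you have timed volumes, while creatinine is unreliable with kidney injury or muscle loss.

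3. Express each feature as a log ratio to the median of concurrent vehicle controls, matched for sex and collection time. This removes much of the site and diet variation, though every future study will need controls too. Predose urine is a useful fallback.

4. Harmonize the labels using each animal's histopathology, supported by ALT or GLDH. Labeling by dose group counts nonresponders as injured.

5. Challenge it with other kinds of toxicity. Creatine also rises with muscle injury, testicular damage and reduced food intake, hippurate shifts with kidney injury, and taurine varies with diet, so check false positives against those findings and weight loss.

6. Compare the forest with elastic-net logistic regression, which may transfer better with few studies. Keep tuning and feature selection inside the training folds.

Before handover, lock the pipeline and threshold, test on a new study, and report sensitivity and specificity by site. If it still varies, offer it as a flag for follow-up alongside clinical chemistry, with both oral and injected antibacterials excluded until validated.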